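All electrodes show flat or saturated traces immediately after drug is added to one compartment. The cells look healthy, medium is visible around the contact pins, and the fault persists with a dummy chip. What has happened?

Medium has almost certainly spilled or wicked onto the contact pins during the addition, shorting the inputs or reference. Failure with the dummy chip places the fault in the headstage.

Power off and unplug now to limit corrosion, and return the culture to the incubator. Following the manufacturer's guidance, blot the liquid, swab the pins with deionized water to remove salts, then swab with isopropanol. Clean the chip's pads too, and let the headstage dry overnight.

Retest with the dummy. If it still fails, or pins are stuck or corroded, arrange servicing. Before remounting the culture, stand it on dry tissue to check for leaks. Next time, remove some medium before adding drug to avoid overflow.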